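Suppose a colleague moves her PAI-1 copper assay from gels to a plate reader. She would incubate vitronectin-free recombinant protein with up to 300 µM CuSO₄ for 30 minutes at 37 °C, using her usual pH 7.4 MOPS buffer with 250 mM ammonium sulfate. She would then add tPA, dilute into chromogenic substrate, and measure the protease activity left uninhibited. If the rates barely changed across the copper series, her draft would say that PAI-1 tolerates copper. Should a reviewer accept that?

Repeat the copper incubation in 100 mM ammonium sulfate before claiming tolerance. At 250 mM, the salt suppresses copper inactivation of free PAI-1, although why it does so is unsettled. This happens during the incubation, so changing the detector or diluting afterwards does not repair the experiment. The halving dose can move from around 150 µM at the lower salt to beyond 1 mM at the higher, well outside her range.

She should prepare 50 mM MOPS with zero and 5–1000 µM CuSO₄, bringing each solution back to pH 7.4 with NaOH. Ammonium sulfate must total 100 mM in every well once the protein is added. She should incubate 4 µM PAI-1 for 30 minutes at 37 °C, staggering additions so that exposure times match, and then add equimolar tPA before diluting into substrate.

Each copper level also needs tPA without PAI-1, in case copper affects the reporting reaction. After subtracting substrate blanks, she can calculate inhibition as 1 − (rate with PAI-1 / rate with tPA alone), working within the assay's linear range. Dividing by the inhibition in the incubated copper-free wells gives the surviving fraction. Those wells are the proper reference because about a quarter of the activity can disappear without copper.

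Her protein will probably regain sensitivity when the salt falls, but prompt recovery has not been established. She should therefore run 0, 20, 150 and 1000 µM copper both in storage buffer and after dilution to 100 mM salt, with pH and protein concentration matched. A response only after dilution is a reason to try diluting just before each challenge. No response in either calls for a search for carried-over chelators.

The reviewer should ask her to withhold the general claim and report the midpoint from her own low-salt plate curve.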